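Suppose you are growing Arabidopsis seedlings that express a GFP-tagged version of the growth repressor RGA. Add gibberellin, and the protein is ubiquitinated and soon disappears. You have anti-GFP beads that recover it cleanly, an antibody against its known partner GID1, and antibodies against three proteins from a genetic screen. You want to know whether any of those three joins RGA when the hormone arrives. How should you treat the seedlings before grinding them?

Many of you will want to soak them all in MG-132 to save the bait. But blocking the proteasome can weaken a real interaction even as it gives you more bait and more of a known partner. Beautiful RGA and GID1 bands would not validate an empty candidate lane. Nor does drugging both groups protect you, since the hormone response itself may shrink.

Use the clock instead. Run a gibberellin time course without the drug, blotting for bait and partners, and choose an early harvest with workable RGA remaining. Compare hormone with vehicle at that time, and grind more seedlings if the bands are faint. Subtract background, then divide each partner signal by precipitated RGA.

If you have material for four groups, add vehicle and hormone with MG-132, because some partners benefit. Any candidate that has failed only under the drug needs a side-by-side retest with and without it.

The evidence for this caution is thin and concerns one partner of a human enzyme. Those four groups will tell you whether it applies to your plants.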